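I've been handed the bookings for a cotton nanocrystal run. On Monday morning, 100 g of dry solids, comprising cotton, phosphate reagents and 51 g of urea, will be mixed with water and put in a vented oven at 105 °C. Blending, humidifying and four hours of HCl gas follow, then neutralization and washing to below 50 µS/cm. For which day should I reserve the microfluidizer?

Leftover salt could hinder dispersion, but that conductivity target takes care of it.

My timetable really hangs on when an unrinsed intermediate is fit for its next reaction. Solvent loss is quick and visible, whereas an excess reagent can take much longer to disappear, so going by eye tends to move things along too soon.

By Tuesday I might have dry, white cotton that still holds much of its urea. Gassing it then would blacken it almost instantly and beyond recovery, probably because of that urea or its products, leaving me nothing worth dispersing.

The cure must run until mass loss is essentially over, which takes two to three days. I'll weigh morning and evening, looking for a plateau a little above 49 g, and pencil in hydrolysis for Thursday. A small portion goes first, with more curing for the rest if it blackens. To leave room for that and the washing, I'll reserve the microfluidizer for the following Tuesday.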